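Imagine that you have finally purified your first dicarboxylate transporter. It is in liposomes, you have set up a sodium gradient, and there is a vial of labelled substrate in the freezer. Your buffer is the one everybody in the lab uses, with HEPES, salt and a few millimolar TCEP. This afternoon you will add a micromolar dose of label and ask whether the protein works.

Take the TCEP out before you start. If you need a reductant, use β-mercaptoethanol, or keep TCEP to half a millimolar or less. Otherwise you may see nothing above background and blame perfectly good protein.

Why? Your transporter is looking for a pair of carboxylates, and TCEP offers three on bendable arms. You might object that it is too big, but the spare bulk may just hang out in the water. And with thousands of molecules for each one of substrate, even feeble binding counts. So when a millimolar additive shares your substrate's binding groups, consider it an inhibitor until you have cleared it.

Here is how you clear it. Read every recipe, back through the purification, and circle anything with at least two acidic groups. Run a concentration series of each, with one control lacking additive and another lacking protein. Keep sodium and potassium equal, and measure the final pH, because TCEP hydrochloride pulls it down. Work where the initial rate is untouched.

Suppose you find inhibition. Could it be redox chemistry? Try an unrelated reductant at the same concentration, and an active cysteine-free variant if you own one. Could it be competition? Then more substrate should bring uptake back.

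To see binding, melt the protein with about ten millimolar neutralised compound, next to a known substrate. Give it around fifty millimolar sodium, since too little sodium or too much salt can mask the shift. If your dye is CPM, TCEP lifts the background, so run protein-free blanks and be ready to use eight micrograms of protein per fifty microlitres. Then melt a folded binding-site mutant. If the shift largely disappears, that points to the substrate site, though it tells you nothing about affinity.

We know this from only one transporter, and some polycarboxylates do not bind. That is why you titrate on yours.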